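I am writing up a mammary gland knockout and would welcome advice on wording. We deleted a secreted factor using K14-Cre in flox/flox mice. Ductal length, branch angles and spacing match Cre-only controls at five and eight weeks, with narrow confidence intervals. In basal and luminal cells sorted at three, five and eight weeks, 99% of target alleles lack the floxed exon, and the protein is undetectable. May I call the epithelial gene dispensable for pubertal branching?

Yes, for the ages and traits you examined. A normal conditional knockout is misleading when the driver leaves a sizable population of cells with a working gene, especially if they secrete its product. In that case, another driver, even a later one, can uncover a missed defect.

You measured the target allele itself, in both epithelial populations, before and during pubertal branching. With a deleted fraction p of 0.99, the null fraction lies between 2p − 1 and p, or 98% to 99% of cells, and the absent protein agrees. Labs differ in how often they encounter incomplete deletion, which is why each cross should be checked, and yours has been. You need not delay the paper for a second driver.

Write: "Epithelial expression is dispensable for ductal elongation and branch patterning at five and eight weeks." Put the deletion data and confidence intervals beside that claim. A paralog or the stroma might be compensating, which combined deletions could test if you want to pursue it, but your statement stands either way.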